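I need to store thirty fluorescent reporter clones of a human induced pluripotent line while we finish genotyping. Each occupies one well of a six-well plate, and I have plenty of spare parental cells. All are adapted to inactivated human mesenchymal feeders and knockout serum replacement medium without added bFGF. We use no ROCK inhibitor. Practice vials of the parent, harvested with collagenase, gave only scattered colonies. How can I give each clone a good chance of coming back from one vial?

What you need is the most colonies per harvested well, and on these feeders that favors freezing single cells. Clumps are customary because isolated cells survive poorly, but a well supplies so many isolated cells that it can still yield more colonies, even with no ROCK inhibitor.

Rehearse with the parent, since the supporting evidence is sparse and your gain cannot be predicted. Harvest one well with collagenase. Rinse a matched well with PBS and incubate it in 1 ml of Accutase at 37°C until it disperses readily. Pipette gently, dilute with about 4 ml of medium, strain, count and pellet at about 200 × g for five minutes. Freeze both by your DMSO routine.

Thaw onto fresh mesenchymal feeders. Do not supplement even precious clones with bFGF, because here it reduces single-cell recovery.

Seed a sixth of each vial into each of three wells. Near day 12, count undifferentiated, alkaline phosphatase-positive colonies and multiply the mean by six. If Accutase wins, use it for the clones. Check karyotype and pluripotency markers in those you revive, as dissociation can favor abnormal cells.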